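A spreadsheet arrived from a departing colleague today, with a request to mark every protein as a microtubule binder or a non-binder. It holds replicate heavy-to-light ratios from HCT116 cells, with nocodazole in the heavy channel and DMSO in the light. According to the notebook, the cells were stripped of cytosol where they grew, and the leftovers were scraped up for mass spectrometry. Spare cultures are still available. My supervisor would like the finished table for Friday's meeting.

These ratios were made from whole leftovers, so nuclei went into the tube along with the cytoskeleton. An abundance shift reflects arrivals on any surviving structure minus departures from microtubules. That won't support two simple categories.

I'll convert to normalised log2(heavy/light) and make sure tubulin and EML4 are negative. Next I'll look up dynein, dynactin, BICD2 and LIS1. I expect positive values, because nocodazole seems to drive them onto the nuclear envelope, where extraction leaves them. I wouldn't expect that from a pelleting assay with nuclei removed first. Calling them non-binders would be misleading, and scaling to them would drag every other value down.

My labels will be "depleted, possible binder", "increased, possibly relocated" and "unresolved". Subunits rising together will strengthen the second label, and neither of the last two excludes binding.

The pattern is only established in one human line, with some destinations inferred. I'll use the spare cultures to photograph leading candidates in drug and DMSO, intact and stripped, and see whether the increased ones outline the nucleus.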